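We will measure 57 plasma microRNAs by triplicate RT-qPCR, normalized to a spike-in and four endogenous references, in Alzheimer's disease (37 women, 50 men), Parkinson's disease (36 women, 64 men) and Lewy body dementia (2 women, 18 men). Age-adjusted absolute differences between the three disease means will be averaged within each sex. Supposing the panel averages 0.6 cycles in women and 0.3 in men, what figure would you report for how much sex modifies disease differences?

If I reported a twofold sex effect and it proved wrong despite clean triplicates and stable references, where would I have slipped? Those controls check the measurement of each sample, but cannot tell me whether two women represent Lewy body dementia. Their mean enters two of the three female comparisons, and taking absolute values turns its sampling error into a positive contribution. Averaging 57 microRNAs does not remove that bias.

Is it large enough? With no true difference, the expected absolute difference is about 0.8 times its standard error. Assuming a rough between-person SD of one cycle, I get standard errors of 0.23, 0.73 and 0.73 in women, and 0.19, 0.27 and 0.27 in men. Noise alone then gives panel averages near 0.45 and 0.19. A plausible SD of 1.4 gives about 0.63 and 0.27, essentially the whole result.

I would therefore report neither 0.3 cycles nor twofold as a sex effect, because these figures are compatible with no modification. I would compare the gap with a null distribution made by shuffling sex labels within each disease, preserving group sizes and age adjustment. Then I would estimate signed sex-by-disease interactions, with confidence intervals, for Alzheimer's versus Parkinson's only.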